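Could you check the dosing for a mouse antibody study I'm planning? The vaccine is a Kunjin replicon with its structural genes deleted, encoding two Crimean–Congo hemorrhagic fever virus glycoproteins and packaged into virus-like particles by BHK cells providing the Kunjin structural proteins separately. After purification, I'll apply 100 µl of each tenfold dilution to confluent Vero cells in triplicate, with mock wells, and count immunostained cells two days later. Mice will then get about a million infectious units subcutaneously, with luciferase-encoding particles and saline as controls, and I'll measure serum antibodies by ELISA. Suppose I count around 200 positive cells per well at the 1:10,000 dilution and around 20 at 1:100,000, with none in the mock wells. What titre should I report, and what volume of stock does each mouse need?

Report about 2 × 10⁷ infectious units per ml, as titrated on Vero cells, and give each mouse 50 µl of stock.

The calculation is 200 cells × 10,000 ÷ 0.1 ml. The next dilution agrees, since 20 × 100,000 ÷ 0.1 ml gives the same value, and the clean mock wells show that background staining isn't contributing. One million units divided by that titre is 0.05 ml.

Two days would be long enough for spread to inflate the count if the cells released new infectious particles. However, the replicon lacks the Kunjin structural genes, and those proteins were supplied only in the packaging cells. Neither Vero cells nor mouse cells provide them, so the RNA amplifies within the cell it enters, and both the count and the dose represent a single round of delivery.

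You can inject the 50 µl directly or make it up to 100 µl with saline. Give the luciferase particles at the same infectious dose, using their own titre, and match the injection volume across all groups.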